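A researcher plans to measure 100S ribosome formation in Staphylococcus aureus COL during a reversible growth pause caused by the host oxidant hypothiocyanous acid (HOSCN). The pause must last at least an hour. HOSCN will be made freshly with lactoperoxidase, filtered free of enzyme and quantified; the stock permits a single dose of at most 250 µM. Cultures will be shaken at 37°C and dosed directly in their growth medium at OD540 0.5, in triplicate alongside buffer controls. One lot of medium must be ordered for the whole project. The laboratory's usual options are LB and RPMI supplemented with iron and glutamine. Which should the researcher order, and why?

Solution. With the dose capped, the medium must let 250 µM HOSCN hold growth down for an hour. That depends on how much oxidant the medium consumes, how readily the remainder enters cells, and how fast the cells destroy it.

Consumption by the medium seems at first to favor RPMI, since rich broth rapidly quenches hypochlorous acid. HOSCN is much more selective, however, reacting chiefly with reduced thiols and largely sparing the amines and methionine abundant in LB. Much of the thiol in autoclaved, aerated broth is already oxidized. Some loss is likely, but wholesale quenching should not be assumed.

Entry and detoxification both point the other way. HOSCN is a weak acid with a pKa near 5, and its neutral form crosses membranes most readily. LB starts near pH 7, whereas bicarbonate-buffered RPMI starts higher and drifts upward when shaken in air, reducing that fraction severalfold. S. aureus also clears HOSCN using the NAD(P)H-dependent reductase MerA. Standard RPMI supplies about 11 mM glucose to regenerate reductant, while LB contains little sugar. A dense, glucose-fed culture could therefore dispose of a single dose and resume growth too soon, with no stronger dose available to compensate.

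The remaining concern is the comparison itself. Buffer controls keep growing while treated cells pause, and in LB they could approach nutrient limitation and accumulate 100S ribosomes for that reason. However, S. aureus carries some 100S even during exponential growth, so either medium requires measuring a change from baseline. This affects when controls are harvested and does not decide the purchase.

The researcher should order LB, because it is more likely to sustain the pause at the available dose. Confidence is moderate, since broth thiol content varies and the duration cannot be calculated from these facts. Two precautions are warranted: confirm an hour of arrest followed by recovery in a sample of the intended lot before buying it, and harvest buffer controls at the density of the paused cultures.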